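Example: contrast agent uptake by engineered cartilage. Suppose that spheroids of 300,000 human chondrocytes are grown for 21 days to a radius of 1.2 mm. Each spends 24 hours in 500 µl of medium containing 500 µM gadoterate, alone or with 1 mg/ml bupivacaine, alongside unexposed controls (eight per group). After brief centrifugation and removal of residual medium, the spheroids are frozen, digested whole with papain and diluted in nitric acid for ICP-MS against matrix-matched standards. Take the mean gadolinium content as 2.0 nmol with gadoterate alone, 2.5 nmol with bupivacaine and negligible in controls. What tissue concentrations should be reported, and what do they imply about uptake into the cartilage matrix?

I start with volume: a 1.2 mm radius gives 7.2 µl. The bath holds 250 nmol, so depletion is negligible.

Could whole digestion disguise gadolinium sitting only at the surface? Accounting for 2.0 nmol takes 4 µl of medium, whereas a residual film roughly 10 µm thick holds about 0.2 µl. A thin rim would have to concentrate gadoterate well above the bath, which is implausible for a hydrophilic anion that barely binds matrix. With a rough diffusion coefficient of 10⁻¹⁰ m²/s, radius squared over diffusivity is four hours, so 24 hours should reach the centre comfortably.

I also wonder whether bupivacaine lets gadoterate into damaged cells. At roughly 1 to 2 pl each, the seeded cells could hold 0.15 to 0.3 nmol if all became permeable. That could contribute to the increment, but cannot explain most of the total.

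I would report about 280 µM alone and 350 µM with bupivacaine, averaged over whole spheroid volume, or 55% and 69% of the bath concentration. These support substantial penetration into the matrix, consistent with partial exclusion by cells and negatively charged proteoglycans. Uptake is 25% higher with bupivacaine, although these measurements don't identify why.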